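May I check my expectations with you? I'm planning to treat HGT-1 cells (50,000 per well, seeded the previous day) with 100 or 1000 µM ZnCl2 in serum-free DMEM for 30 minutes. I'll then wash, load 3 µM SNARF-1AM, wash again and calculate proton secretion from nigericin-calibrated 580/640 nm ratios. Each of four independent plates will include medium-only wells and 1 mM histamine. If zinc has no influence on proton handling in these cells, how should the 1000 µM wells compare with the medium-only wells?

Your readout is intracellular pH, from which secretion is inferred, so the question is whether anything else in the zinc wells could shift either that pH or the dye ratio.

The counter-ion is one difference. However, 1000 µM ZnCl2 adds only 2 mM chloride to medium already containing roughly 120 mM, and at most 3 mOsm to more than 300. Changes of 1 to 2% are too small to drive appreciable chloride–bicarbonate exchange or volume responses. The slight acidity of the zinc salt is likewise absorbed by normally buffered DMEM, and you wash it all away before measuring.

Zinc could also affect the optics in a way that a shared nigericin calibration would not cancel. At 1 mM, some will probably precipitate as phosphate or carbonate, so the free concentration will be below nominal. But the dye arrives after a wash and is read after another, and SNARF is not a strong zinc chelator. Residual particles would have to alter one emission channel appreciably more than the other, which is unlikely for trace carryover.

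Finally, zinc injury could reduce cell attachment or dye loading. The ratio cancels moderate differences in both, failing mainly when cells become leaky or the signal approaches background. That is much more of a concern after hours of exposure than after 30 minutes in a medium whose amino acids and phosphate limit free zinc. Your raw channel intensities would reveal a loss that large.

If zinc has no influence on proton handling, you should therefore see the 1000 µM wells match the medium-only wells within ordinary scatter, with the same 580/640 ratio, the same calibrated pH and a control-relative secretion value near zero. Histamine should stand apart, with a higher intracellular pH indicating increased secretion.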